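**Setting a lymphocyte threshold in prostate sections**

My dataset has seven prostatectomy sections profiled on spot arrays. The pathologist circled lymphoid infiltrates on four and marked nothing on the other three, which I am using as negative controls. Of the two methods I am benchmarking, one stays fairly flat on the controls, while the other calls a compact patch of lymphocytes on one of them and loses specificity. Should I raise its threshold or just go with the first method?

**Best answer:** That compact patch sits on a slide whose only qualification as a control is that nobody drew on it. An annotator can pass over a complete, dense infiltrate, in which case you are penalizing the method that noticed it.

Leave the threshold for now. See whether an image-only lymphocyte classifier also lights up there, then arrange a blinded second read. Across all seven slides, list uncircled spots where either method exceeds its own Q3 + 1.5 × IQR for that slide. Add a matching number of random spots, plus circled spots from the four annotated slides. Give another pathologist spot-sized crops in random order, with no groups or predictions, to grade low, middle or high (1 to 3).

Use a one-sided rank-sum test to ask whether the listed spots outrank the random ones. If they do, and grade like circled tissue, the annotation probably missed something. If they resemble random tissue, false positives are more likely.

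This cannot reveal infiltrates that both methods miss. CD3 and CD20 staining on adjacent sections would check your controls independently.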